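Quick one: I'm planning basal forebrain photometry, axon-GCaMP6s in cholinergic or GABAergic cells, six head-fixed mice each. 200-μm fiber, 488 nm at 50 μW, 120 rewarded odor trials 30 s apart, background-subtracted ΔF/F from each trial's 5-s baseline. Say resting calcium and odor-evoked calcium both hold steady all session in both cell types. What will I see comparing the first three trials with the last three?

The detected signal is background plus the amount of working indicator multiplied by its calcium-dependent brightness. With resting and evoked calcium constant, the main thing that can change over this roughly one-hour session is the amount of working indicator.

Bleaching could differ between the two populations, since their resting calcium and axonal geometry differ. However, 50 μW through a 200-μm fiber is only about 1.6 mW/mm² at the tip, so losses should be modest. Bleaching also reduces the response and its local baseline by the same factor. A 10% loss in one population and a 30% loss in the other would both divide out of background-subtracted, trial-by-trial ΔF/F.

That cancellation is imperfect if some background escapes subtraction. As a rough example, if stable residual autofluorescence made up a fifth of the starting baseline and the indicator faded by 20%, ΔF/F would fall by only about 5% of its initial value. That would be hard to see in three-trial averages. A convincing false decline would require both substantial bleaching and a large subtraction error, and neither is suggested here.

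The first three and last three trials should therefore show essentially the same ΔF/F amplitude and shape within each cell type, apart from trial noise. Raw baseline fluorescence and raw response size may drift down, perhaps unequally between groups, and late trials may be slightly noisier. The cholinergic and GABAergic responses can differ from each other in size, but each should have a late-to-early ratio near one.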